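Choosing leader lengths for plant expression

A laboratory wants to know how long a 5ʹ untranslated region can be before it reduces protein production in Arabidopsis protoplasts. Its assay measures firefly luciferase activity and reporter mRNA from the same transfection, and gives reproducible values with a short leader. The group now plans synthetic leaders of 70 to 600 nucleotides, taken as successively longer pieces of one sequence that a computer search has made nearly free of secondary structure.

A length series isolates distance only if the added sequence is otherwise inert. Searching for unpaired RNA skews composition and can multiply short regulatory motifs. In budding yeast, cytosine-rich motifs are reported to repress initiation, and their buildup can inflate a length cost of roughly twofold. Neither those motifs nor that figure can be assumed for plants, but the arithmetic is general: expected copies equal approximately length multiplied by the product of the motif's base frequencies.

Exclude upstream start codons and known host repressive motifs before optimizing, and consider forbidding adjacent cytosines as an untested precaution. Retain one cap-proximal segment of about 45 nucleotides and one start context, varying only the interval between them. Select for sequence diversity and low pairing probability within the entire transcript, then recheck each shortened version and its junctions.

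After mapping transcript starts, plot activity per mRNA alongside motif counts. Wherever output drops sharply, levels off or recovers, substitute an equally long segment of different composition. If expression changes, length alone does not explain the curve. Agreement between designs made under identical rules is weaker evidence, because they may share a bias.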